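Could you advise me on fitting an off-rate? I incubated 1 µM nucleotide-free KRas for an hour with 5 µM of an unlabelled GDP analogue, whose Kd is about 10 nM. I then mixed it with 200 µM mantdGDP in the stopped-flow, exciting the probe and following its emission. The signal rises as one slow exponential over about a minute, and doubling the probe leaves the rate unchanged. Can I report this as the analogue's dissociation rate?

Yes, you can. A slow rise is ambiguous when KRas enters the mixer empty, because some protein may need to convert from a non-binding state before accepting probe. Yours spent an hour with excess analogue far above its Kd, so essentially all of it starts as complex.

Fit F(t) = F∞ − A exp(−kt) to each shot, and report the mean k as koff, with its uncertainty, temperature and Mg²⁺ concentration. The unchanged rate on doubling the probe shows that analogue rebinding is negligible. Your model needs no protein conversion step.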